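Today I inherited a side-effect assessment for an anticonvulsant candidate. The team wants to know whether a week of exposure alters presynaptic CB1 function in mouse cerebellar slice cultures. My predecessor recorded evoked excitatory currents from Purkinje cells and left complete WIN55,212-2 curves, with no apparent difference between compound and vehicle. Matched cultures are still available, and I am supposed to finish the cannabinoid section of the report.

Would these recordings have revealed a damaged pathway? Possibly not. A high-efficacy agonist can keep both its maximum and its EC50 when the response to the synapse's own cannabinoid is almost gone. Spare receptors are the likely explanation. I need the natural ligand and, especially, a partial agonist, which has little spare capacity to draw on.

1. I will build 2-AG curves in matched compound and vehicle cultures, beginning around 0.1–10 µM. Dissociated neurons should have a control EC50 near 0.4 µM, but slices may differ, so I will extend the range until both curves level off.
2. I will apply THC at around 0.01–1 µM, stimulating once every ten seconds. Faster stimulation would shrink the inhibition I am trying to compare.
3. I will repeat WIN at that same rate as my reference.
4. I will express each response as 100 × (1 − drug amplitude/baseline amplitude) and compare EC50s and maxima from logistic fits. Responses too small to fit will go into a two-way ANOVA over the concentrations both groups received.
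5. If 2-AG has weakened, I will retest a submaximal concentration with its breakdown blocked by 1 µM JZL184. Longer-lasting depolarization-induced suppression of excitation will show that the blocker is active. A remaining gap would count against faster degradation.
6. I will probe adenosine A1 receptors with the partial agonist capadenoson at 30 nM and the full agonist cyclopentyladenosine at 10 nM, to see whether another Gi/o pathway is affected.

If 2-AG and THC both lose effect, I will report reduced CB1 function, without claiming a drop in receptor number. If all three cannabinoids match vehicle, I can report no detected impairment at these excitatory synapses. Inhibitory terminals can carry far more CB1 and need their own recordings.

This reasoning rests on sparse culture data, and findings vary among labs. Comparing the three agonists directly will tell me whether it applies in cerebellum.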